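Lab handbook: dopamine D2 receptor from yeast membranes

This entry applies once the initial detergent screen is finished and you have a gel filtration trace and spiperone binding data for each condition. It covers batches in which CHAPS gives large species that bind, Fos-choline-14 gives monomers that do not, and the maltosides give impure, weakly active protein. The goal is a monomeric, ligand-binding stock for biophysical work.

A hurried, CHAPS-rich preparation can pass off ligand-binding oligomers as good monomers.

1. Extract with 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v). CHAPS protects binding below its critical micelle concentration because its partner supplies micelles.
2. Use 0.1% of each on both columns. Keep Fos-choline-14 at least level with CHAPS, since a large CHAPS excess restores oligomers.
3. Assay the monomer fractions and size them by electron microscopy, because these values were established only for melatonin receptor MT1.
4. If necessary, vary CHAPS alone, keeping the least that preserves monomer binding.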